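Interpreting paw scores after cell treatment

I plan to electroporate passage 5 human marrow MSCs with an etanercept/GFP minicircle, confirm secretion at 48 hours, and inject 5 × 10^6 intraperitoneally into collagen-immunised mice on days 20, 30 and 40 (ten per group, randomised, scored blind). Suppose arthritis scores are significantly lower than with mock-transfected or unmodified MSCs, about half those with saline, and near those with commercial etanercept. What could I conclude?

A paw score responds to visible swelling and redness, so it registers anything that dampens joint inflammation. Etanercept neutralises mouse TNF and should lower it, but so can MSCs themselves, and repeated injections of human cells could also perturb the response to collagen. If the secreted etanercept did nothing, the engineered cells should score much like the mock-transfected and unmodified cells, which share the same cell dose, foreign antigens and route. The supposed result departs from that expectation.

One remaining difference is the minicircle itself. If mock transfection means a pulse without DNA, then DNA sensing or GFP expression might alter the cells' immunosuppressive activity or survival. To explain the result, this would have to supply the whole advantage over both cell controls. That is possible, but less likely than an effect of a secreted TNF blocker already known to work in this model. A GFP-only minicircle would test it directly.

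Exposure also deserves thought, because secretion at 48 hours does not establish lasting delivery, and mice will probably clear human cells within days, perhaps faster after repeat doses. However, the first injection falls just before typical disease onset, dosing is repeated, and the Fc fusion persists for days after release. Poor exposure would also tend to hide a benefit, so it cannot account for the one observed.

The supported conclusion is that the engineered MSCs reduce clinical arthritis more than control MSCs, roughly halving scores relative to saline under this regimen, most probably through secreted etanercept acting alone or alongside the cells' own effects. Scores near those with commercial etanercept indicate a benefit of similar size at the doses tested, without establishing equivalence. Claims of cartilage and bone protection would need histology or imaging, and claims of sustained drug production would need serum etanercept measurements.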